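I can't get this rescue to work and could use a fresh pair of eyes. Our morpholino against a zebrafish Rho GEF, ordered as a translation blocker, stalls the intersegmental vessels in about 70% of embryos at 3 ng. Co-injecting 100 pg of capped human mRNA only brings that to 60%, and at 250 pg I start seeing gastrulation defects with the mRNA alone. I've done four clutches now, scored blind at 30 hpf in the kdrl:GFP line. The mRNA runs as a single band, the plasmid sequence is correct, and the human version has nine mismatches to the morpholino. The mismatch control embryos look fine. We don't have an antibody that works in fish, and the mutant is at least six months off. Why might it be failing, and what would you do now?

My best bet is timing and location: ubiquitous Rho GEF disrupts gastrulation, while a tolerated dose has largely decayed by sprouting at 22 hpf. Try fli1a-driven, mCherry-tagged cDNA (25 pg each of Tol2 plasmid and transposase mRNA), comparing labelled sprouts with mCherry-only controls.

Next likeliest is off-target toxicity, which mismatch controls can't exclude. Check acridine orange staining and whether p53 co-knockdown restores sprouting. Lastly, the human protein may substitute poorly, so try morpholino-resistant zebrafish cDNA.

Before cloning, I'd inject Cas9 protein with three or four guides and verify cutting, which takes about two weeks. Stalled vessels would justify the endothelial rescue. Normal vessels suggest an artefact, although maternal product or compensation could mask the phenotype. If a second, non-overlapping translation blocker also gives normal vessels, shelve the claim until the mutant arrives.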